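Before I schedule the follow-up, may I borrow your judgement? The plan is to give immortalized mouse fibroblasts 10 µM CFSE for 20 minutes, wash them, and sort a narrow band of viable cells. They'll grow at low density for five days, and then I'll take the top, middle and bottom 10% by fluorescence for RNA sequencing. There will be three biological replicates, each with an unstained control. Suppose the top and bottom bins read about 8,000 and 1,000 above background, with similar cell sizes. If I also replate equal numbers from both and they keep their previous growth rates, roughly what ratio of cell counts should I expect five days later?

Let's start with what the dye records. We sort a narrow band, which I take to mean narrow in CFSE intensity, so the cells begin with nearly equal label. Each division halves it. The ratio of 8,000 to 1,000 is eight, which corresponds to three extra doublings in the dim bin over five days.

Now, CFSE also disappears without division, so we should ask whether that loss really cancels. Unbound dye and short-lived labelled proteins are lost mostly in the first day or so, and the remainder is covalently attached to longer-lived proteins, which efflux pumps cannot remove. Any fractional loss shared by both bins drops out of the ratio. It would distort an absolute division count measured against day zero, but we are comparing cells of the same line, stained together and kept in the same dish for the same time. To create even one false doubling, the dim cells would have to retain half as much label independently of division, and to explain the whole gap they would need to retain an eighth. Modest differences are plausible, but ones that large are unlikely.

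What else differs between the bins? Larger cells could carry more label and more autofluorescence, but our sizes are similar and background has been subtracted. An error of 100 units in the dim reading would only move the ratio to roughly seven or nine. Starting width and unequal partitioning also contribute a little to the extremes, so the true growth difference may be slightly smaller than the dye suggests.

With equal numbers replated and the previous rates maintained, we get three extra doublings again. We should therefore expect roughly eight times as many cells from the dim, bottom bin as from the bright, top bin. We need to seed sparsely enough that the faster culture stays subconfluent for all five days.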